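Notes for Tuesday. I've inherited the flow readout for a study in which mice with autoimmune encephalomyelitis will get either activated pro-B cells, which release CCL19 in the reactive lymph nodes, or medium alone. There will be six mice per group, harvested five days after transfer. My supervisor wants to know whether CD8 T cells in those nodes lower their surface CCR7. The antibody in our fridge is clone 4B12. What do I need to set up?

A CCR7-positive event arises when antibody reaches the receptor, so my percentage depends on access as well as abundance. In nodes like these, bound CCL19 masks CCR7 and dims the stain, and a short acid wash largely closes the gap with controls. One tube per mouse therefore can't answer her question. Results differ between labs, so I'll check the effect in our hands with two.

The first gets 0.2 M acetic acid with NaCl. I need to look up the salt in an established stripping protocol, as this method's 0.5 mM conflicts with the customary 0.5 M. Timing isn't worked out, so I'll try 30 seconds on ice and cut back if control staining drops. The second gets matching handling in neutral buffer. Both then go into neutral buffer, through 10 minutes of room-temperature Fc block, and into CD4, CD8 and CCR7 antibodies, with isotype controls alongside.

I'll prepare 24 aliquots and give her both sets of percentages. If acid alone lifts the recipients toward controls, as I expect, I'll tell her the receptor was masked.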